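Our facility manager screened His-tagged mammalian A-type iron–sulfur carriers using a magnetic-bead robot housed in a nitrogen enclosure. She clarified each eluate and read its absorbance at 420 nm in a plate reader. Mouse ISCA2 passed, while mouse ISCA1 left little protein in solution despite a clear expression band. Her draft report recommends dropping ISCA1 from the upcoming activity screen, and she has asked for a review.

Dropping ISCA1 is premature, because the robot tested only one atmosphere. ISCA1 can aggregate without oxygen yet emerge from aerobic purification soluble, well loaded and able to donate its cluster. Not every lab finds this, so test it by splitting the cells between enclosed and open-bench plates.

Read full spectra first, as a colored well may contain a converted or relocated cluster. For each protein, agreement means choosing the better recovery of soluble, loaded carrier, and disagreement means defaulting to nitrogen. Success only in air calls for independent cluster identification, such as whole-cell Mössbauer. Keep the activity screen under nitrogen.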